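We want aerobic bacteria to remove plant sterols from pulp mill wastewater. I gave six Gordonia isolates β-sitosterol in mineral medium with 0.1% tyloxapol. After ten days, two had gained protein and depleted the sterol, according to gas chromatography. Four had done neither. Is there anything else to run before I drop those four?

Most people would first incubate longer, but that leaves delivery unchanged. A strain that fails with tyloxapol may grow with another carrier, and neither solubility nor growth on other sterols predicts which.

Retest all four without carrier and with 0.5–1.5% methyl-β-cyclodextrin, keeping tyloxapol alongside. Confirm carrier tolerance on a known substrate, and give each condition sterol-free and uninoculated controls. Keep any isolate that reproducibly gains protein and removes sterol relative to those controls in even one condition. The evidence for this is limited to cholesterol and testosterone, so your flasks will check whether it extends to sitosterol.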